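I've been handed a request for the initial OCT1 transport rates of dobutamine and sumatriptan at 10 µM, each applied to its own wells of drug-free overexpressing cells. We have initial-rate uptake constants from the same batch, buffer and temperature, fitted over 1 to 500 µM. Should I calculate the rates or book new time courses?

Drift in expression is the obvious worry, but the constants come from this very batch. Two substrates and one carrier do suggest competition, in which one user leaves less capacity for another. When sumatriptan is added to dobutamine-loaded cells, it roughly doubles retention within two minutes, even far below its uptake Km, possibly by obstructing export from within.

That requires both compounds to meet the same transporters. Mine go into separate wells, and I want their initial entry into empty cells, which is exactly what uptake constants describe.

I'll calculate. For each drug I'll use Vmax × S/(Km + S), with S at 10 µM, comfortably within the fitted range, and report initial influx in pmol/min/mg with the uncertainty from the fit.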